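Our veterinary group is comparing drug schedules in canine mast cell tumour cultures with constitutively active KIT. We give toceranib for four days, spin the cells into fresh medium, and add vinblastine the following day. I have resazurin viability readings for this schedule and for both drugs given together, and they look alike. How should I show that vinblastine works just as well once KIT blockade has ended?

Measure phosphorylated and total KIT in parallel wells when vinblastine goes in and when you read the plate. Changing the medium may leave KIT inhibited, in which case your schedules could match because both are effectively simultaneous.

Place the washed cells' phospho/total ratio on a scale where continuous toceranib is zero and untreated cells are one. I cannot predict recovery in your cultures, so sample daily and repeat the comparison once the value nears one. Without that evidence, describe the schedule as "vinblastine one day after washing" and acknowledge possible continuing blockade.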